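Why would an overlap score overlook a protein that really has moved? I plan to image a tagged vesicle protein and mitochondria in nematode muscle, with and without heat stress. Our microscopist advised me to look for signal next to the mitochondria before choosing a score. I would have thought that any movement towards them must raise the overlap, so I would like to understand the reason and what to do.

Overlap credits only shared pixels, so protein gathering just outside the mitochondrial mask adds nothing. If it enters the surrounding background region, it even lowers a background-normalized score. Overexpressed RalA gathers beside mitochondria in CCCP-treated human cells, possibly because it sits on endocytic carriers. In worm muscle, treat that arrangement as a possibility to look for.

Inspect heated and unheated animals and draw line profiles through both channels. Use overlap for coincident peaks. For offset peaks, use a proximity score that credits signals sharing a small window, and score the unheated controls identically.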